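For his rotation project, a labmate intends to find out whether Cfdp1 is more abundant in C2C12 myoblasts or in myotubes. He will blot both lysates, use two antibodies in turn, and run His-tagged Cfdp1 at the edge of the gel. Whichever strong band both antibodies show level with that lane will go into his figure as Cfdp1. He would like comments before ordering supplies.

He should order knockdown reagents and let depletion choose the band. A match between two antibodies and a tagged standard can point to the wrong protein. For mouse Cfdp1, the signal near 50 kDa is probably off-target and the real protein runs near 45 kDa, a tentative assignment given that it relies on unquantified blots of a lone knockdown line.

He needs control and depleted myoblasts, with the reduction verified by RT-qPCR. He should load them equally, check the lanes with a total protein stain, and probe with antibodies whose immunogens lie in unrelated regions. If his two cover the same stretch, he needs another. Untagged recombinant protein will give him a sounder position marker, although the His-tagged version is fine for showing that the antibodies bind.

He should then go through all the bands, dim ones too. The figure should use the one that diminishes with every antibody, and a strong band that stays put meanwhile should be dropped as probably unrelated. Without any diminishing band, he should label none as Cfdp1.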